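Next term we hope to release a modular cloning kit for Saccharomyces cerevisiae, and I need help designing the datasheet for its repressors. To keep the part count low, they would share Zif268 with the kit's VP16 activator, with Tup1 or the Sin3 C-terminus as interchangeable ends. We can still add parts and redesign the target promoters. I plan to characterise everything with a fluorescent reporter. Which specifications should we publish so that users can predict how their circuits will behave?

Your datasheet will only be useful if users can grow the strains, and both proposed repressors can cripple growth at moderate expression. If the cause is the probable one, repression of needed genes at unintended Zif268 sites, users will carry the problem into their circuits regardless of the intended target. Add TetR as a separate binding part, since it allows normal colony growth with either end.

Offer Tup1 as the default, with Cyc8 and Mig1 residues 123–504 as similarly effective alternatives. Mark the Sin3 fragment as less complete. Supply target promoters containing tet operators. A reasonable reference assembly has a moderately weak promoter such as HAC1 driving the repressor from a centromeric plasmid, and four operators in a TEF1 reporter.

Publish colony size at three days beside empty vector, fold repression against the same modified promoter without repressor, the fraction of escaping cells, and recovery with 50 µM tetracycline. For TetR–Tup1, expect over 100-fold repression, with just under a tenth of cells remaining brighter.

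Keep Zif268 for the VP16 activator, and release the repressors on TetR.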